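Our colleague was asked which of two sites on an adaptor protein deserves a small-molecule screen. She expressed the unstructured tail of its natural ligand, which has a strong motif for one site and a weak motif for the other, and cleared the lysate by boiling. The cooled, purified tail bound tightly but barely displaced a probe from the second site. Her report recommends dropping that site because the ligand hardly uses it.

The boiling step puts that recommendation in doubt. Heat may erase local structure that positions both motifs, and cooling may not restore it, although the anchor still binds tightly. Before dropping the site, she should purify the tail cold without denaturants, confirm both batches' intact masses, and compare their probe competition and wash-free affinity. If native material improves competition far more than affinity, the preparation made the site look unused. Such damage is not established for most proteins, so this comparison should settle whether her conclusion stands.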